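How can the more capable mouse have the worse walk? I have been reading that after spinal cord compression, animals that do better on a rotating rod can take shorter, wider steps. They are probably protecting painful paws, which gait analysis records as weakness.

I also read about software for predicting protein interactions. A program can top the accuracy table by nominating proteins that bind themselves, an unusually safe bet, while finding hardly any new partners. Both rankings can be driven by a trait that nobody meant to rank.

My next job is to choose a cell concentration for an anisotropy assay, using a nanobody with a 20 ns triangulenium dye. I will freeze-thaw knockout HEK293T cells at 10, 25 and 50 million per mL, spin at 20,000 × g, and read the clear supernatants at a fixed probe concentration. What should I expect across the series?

With no target anywhere, it is tempting to predict a flat line. But my score measures sluggish rotation, and I am varying everything else that the cells release. That material is my equivalent of pain or safe bets. I expect the densest lysate to look most like bound probe, by an amount I cannot predict. I might then blame scatter and dilute away useful sensitivity.

DNA and RNA should be my first suspects, because they stay in freeze-thaw supernatant even when it looks clean. Viscosity is the likely explanation, though unproven. I will split each lysate, with 5 mM MgCl2 present, and incubate for 90 minutes at 37 °C with or without a Benzonase-type nuclease before spinning. Digestion should flatten the trend. I will choose the concentration and set the detection limit from the digested series.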